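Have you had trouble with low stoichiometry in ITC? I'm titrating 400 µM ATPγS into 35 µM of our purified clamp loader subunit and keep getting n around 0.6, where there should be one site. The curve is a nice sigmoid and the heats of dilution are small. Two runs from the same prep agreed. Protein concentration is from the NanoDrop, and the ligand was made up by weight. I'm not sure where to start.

My best bet is that you have less binding-competent protein than the NanoDrop suggests. Clamp loader subunits can copurify with nucleotide, which both inflates A280 and occupies sites, and even extensive dialysis may not remove it. Weighing errors usually leave ATPγS weaker than intended, which would push n up.

Start with a UV spectrum. An A260/A280 near 0.6 is clean, while much above 0.7 suggests nucleotide or nucleic acid. To measure bound ATP and ADP, run HPLC on an acid extract of protein that has had no nucleotide added. Work out the amount per monomer, since traces wouldn't explain your n. If it's substantial, try removing it with alkaline phosphatase followed by gel filtration. Nucleic acid calls for nuclease and a heparin column. Also check that you're using the sequence-derived extinction coefficient, since the NanoDrop default alone could explain this.

If that's all fine, suspect partly inactive or aggregated protein, which two runs from one prep wouldn't reveal. Run gel filtration and titrate the fresh main peak that day, with matched buffer and about 5 mM magnesium in both solutions. Check the ATPγS by A259, using 15,400 per molar per cm, so that both concentrations are measured.

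If an independent, nucleotide-free prep still gives 0.5 to 0.6, check its oligomeric state by SEC-MALS. These ATP sites sit at subunit interfaces, so partial occupancy in an oligomer can be real. Meanwhile, leave n floating. If active protein concentration is the only error, your Kd and enthalpy should still hold.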